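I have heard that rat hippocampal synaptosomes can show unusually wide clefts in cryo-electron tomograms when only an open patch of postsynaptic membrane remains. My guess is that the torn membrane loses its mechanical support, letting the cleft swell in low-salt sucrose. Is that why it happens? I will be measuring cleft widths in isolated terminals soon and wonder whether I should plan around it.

Swelling is possible, but the cause has not been established, and different adhesion molecules might instead survive in open and sealed terminals. The difference itself does occur. Likely excitatory open terminals from adult rat hippocampus, in low-salt sucrose and EDTA without protease inhibitor, dithiothreitol or gradient purification, have clefts roughly 30% wider than intact cultured synapses. Sealed ones are near the cultured width.

So yes, plan around it. Classify first, measure about ten of each kind per preparation, ideally in three, and report them separately. Take native spacing from intact synapses or sealed terminals that match them.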